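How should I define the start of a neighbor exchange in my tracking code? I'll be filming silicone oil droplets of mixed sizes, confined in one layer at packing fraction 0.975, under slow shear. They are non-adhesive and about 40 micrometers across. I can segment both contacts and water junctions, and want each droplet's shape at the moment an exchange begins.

Best answer. You're choosing a marker for an event's beginning, and the convenient one is where steady motion would end. However slowly you drive a system, its parts can jump, so that marker may fall after the event is underway.

For droplets, the textbook marker is two junctions touching. But in packings like yours, contacts can collapse from a flat length of about one junction width, with no adhesion needed and no established explanation. Waiting for touching would miss events or give you shapes that have already begun relaxing.

Find exchanges from changes in neighbors, then trace each lost contact backward. Plot flat length over junction width against time, and define onset where the rapid drop starts. Use a ratio of one as your first guess, refine it over many events, and check that it survives changes in frame rate and shear rate.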